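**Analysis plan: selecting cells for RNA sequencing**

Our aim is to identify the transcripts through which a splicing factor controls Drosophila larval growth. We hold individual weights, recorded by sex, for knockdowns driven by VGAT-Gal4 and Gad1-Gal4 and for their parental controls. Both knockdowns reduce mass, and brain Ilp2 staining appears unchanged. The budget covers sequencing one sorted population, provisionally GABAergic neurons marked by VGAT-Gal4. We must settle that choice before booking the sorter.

Sorting will wait until the responsible cells are located. These drivers mark different, only partly GABA-positive larval populations, and only VGAT-Gal4 includes the growth-regulating insulin-producing cells (IPCs), so similar weights may have separate origins. Unchanged Ilp2 does not exclude IPCs.

We will stain both patterns for Ilp2 and GABA, test Ilp2-Gal4 knockdown, and repeat VGAT-Gal4 knockdown with Ilp2-LexA and LexAop-Gal80, verifying IPC protection. Full rescue against matched controls will nominate IPCs for sorting, partial rescue several populations, and no rescue other cells. Gad1-Gal4-expressing cells will remain a separate candidate.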